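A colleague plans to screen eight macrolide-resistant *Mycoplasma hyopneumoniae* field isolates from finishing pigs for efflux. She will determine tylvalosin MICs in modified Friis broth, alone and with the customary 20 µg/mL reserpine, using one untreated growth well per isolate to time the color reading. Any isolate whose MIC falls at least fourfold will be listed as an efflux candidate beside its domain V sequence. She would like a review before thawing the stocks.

The reserpine dose could put isolates on that list falsely. In the ATCC 25934 lineage, in one medium, adding 20 µg/mL impairs growth with no macrolide present, and a color endpoint cannot distinguish that from restored susceptibility. At 5 µg/mL, that lineage grows normally and large MIC drops remain visible. She should plan on 5 µg/mL and first check her own isolates and broth.

For this, she should grow antibiotic-free replicates at 10⁶ CFU/mL with 5, 10 and 20 µg/mL reserpine, beside dose-matched solvent, untreated and sterile wells. She can compare them when the untreated culture turns, at roughly 48 hours. Lagging solvent wells call for a repeat with less or different solvent. Otherwise, she can take the highest dose without a lag and confirm it by daily colony counts over 96 hours.

Her MIC plates also need equal solvent in both series, plus reserpine-only and solvent-only wells for every isolate. She should list a candidate only when those wells turn with the untreated one and the drop of fourfold or more repeats.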